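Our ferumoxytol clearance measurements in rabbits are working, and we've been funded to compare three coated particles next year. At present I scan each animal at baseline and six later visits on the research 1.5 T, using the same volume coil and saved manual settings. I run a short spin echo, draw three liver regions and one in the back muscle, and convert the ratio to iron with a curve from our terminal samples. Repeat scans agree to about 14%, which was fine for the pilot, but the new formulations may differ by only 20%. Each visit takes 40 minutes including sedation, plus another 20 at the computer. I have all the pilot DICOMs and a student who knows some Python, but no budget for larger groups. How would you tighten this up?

First, try liver signal alone. With fixed coil and settings, dividing by muscle can add more scatter than it cancels, especially at short TR. That's uncertain for ferumoxytol in rabbits, so check your pilot DICOMs. Confirm constant gain and image scaling, then fit ln(iron) = a + b × S, where S is mean liver signal, and likewise for the ratio. Keep muscle only if it improves repeatability or predictions for left-out rabbits. Track drift with a phantom, since raw calibration fails if the setup changes.

If that isn't enough, use R2* mapping, which removes most coil shading. Start with a multi-echo gradient echo using 8 to 12 echoes, first TE and spacing of about 1 to 1.5 ms, a 20° flip angle and 4 to 5 mm slices. With respiratory triggering or averaging, it should add about five minutes.

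- Have the student reanalyse the pilot repeats blind, then script whole-liver medians excluding vessels and edges. This shows how much of the 14% comes from drawing and should cut computer time.
- Scan three or four dosed rabbits twice with repositioning, using each method and a reference tube. Aim for 5 to 7% repeatability, allowing for the noise floor in the fit.
- Compare clearance rates in a mixed model using all visits and each rabbit's baseline, with formulations mixed across scan days.
- Calibrate each formulation against terminal iron, since coating and clustering change relaxivity and could mimic a clearance difference.

If peak liver signal vanishes within the first few echoes, lower the dose. If gas near the liver spoils R2*, use spin echo R2 from several TEs, which is slower but less sensitive to it.

Before fixing the design, simulate a 20% difference using the pilot data. If variation between rabbits dominates, better imaging won't be enough, so nominate one primary comparison.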